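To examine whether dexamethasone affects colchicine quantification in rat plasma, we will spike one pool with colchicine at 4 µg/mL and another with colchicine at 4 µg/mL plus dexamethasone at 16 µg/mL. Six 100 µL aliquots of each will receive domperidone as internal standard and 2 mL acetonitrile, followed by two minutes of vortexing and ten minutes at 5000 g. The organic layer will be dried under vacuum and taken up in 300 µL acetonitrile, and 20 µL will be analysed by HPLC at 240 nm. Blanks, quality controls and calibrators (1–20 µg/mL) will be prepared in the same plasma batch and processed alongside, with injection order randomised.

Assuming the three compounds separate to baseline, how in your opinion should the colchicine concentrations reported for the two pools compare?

Each aliquot contains 0.4 µg of colchicine. Complete recovery into 300 µL would give about 1.3 µg/mL, or 27 ng per injection, accompanied in the second pool by about 107 ng of dexamethasone. These amounts are readily measured by UV and far below column or detector overload. With baseline separation, dexamethasone contributes to neither the colchicine peak nor the domperidone peak, despite absorbing strongly at 240 nm.

Some drug could be trapped in the protein pellet or lost on drying and redissolving. However, the calibrators undergo the same treatment in the same plasma, so any shared proportional loss cancels, while the internal standard corrects much of the variation in handling. To separate the pools, dexamethasone would have to change the recovery of colchicine relative to domperidone by more than the assay's scatter, probably a few percent.

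Competition for protein binding is one conceivable route, but dexamethasone is present at about 40 µM against several hundred micromolar albumin, and twenty volumes of acetonitrile denature the protein and release bound drug anyway. Competition during redissolving is equally implausible, since the 1.6 µg of dexamethasone and 0.4 µg of colchicine are far below their solubility limits, and neither evaporates under vacuum.

The two pools should therefore both report approximately 4 µg/mL colchicine, with a ratio close to 1.0 and differences attributable to ordinary spiking and assay error. That result would support the absence of interference from dexamethasone at 16 µg/mL in this method.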